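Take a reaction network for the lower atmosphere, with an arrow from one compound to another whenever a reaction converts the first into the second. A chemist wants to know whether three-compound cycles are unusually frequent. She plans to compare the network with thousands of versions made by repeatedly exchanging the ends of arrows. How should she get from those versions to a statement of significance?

Each version descends from the last, so samples are correlated and carry less information than independent ones. This probably explains why runs can disagree in a bacterial transcription network. For atmospheric chemistry, assume neither outcome and compare runs.

Exchanges alter both the cycle count, C, and the total of connected triples, T. Hence concentration, C/T, can fall while C rises, and each needs its own test.

She should therefore generate four separately seeded, degree-preserving sets of 10,000, find the fraction of each reaching the observed C and, separately, C/T, and report both labeled ranges.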